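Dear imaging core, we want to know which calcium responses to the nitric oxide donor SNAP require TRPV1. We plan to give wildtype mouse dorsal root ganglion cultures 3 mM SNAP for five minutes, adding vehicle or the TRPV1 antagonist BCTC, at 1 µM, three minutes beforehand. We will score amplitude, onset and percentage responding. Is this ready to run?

You are inferring a channel's job from what disappears without it, which misleads if the intervention also weakens a partner. With SNAP, that concern attaches to neurons that have lived without TRPV1. Knockouts can lose their slow TRPA1 responses too, inflating TRPV1's apparent share, although findings vary among laboratories and agonists, and knockout users should check their own cultures.

Your neurons have working TRPV1 until three minutes before the stimulus. Such brief blockade largely spares the slow component, and is the appropriate way to assign these responses. Please book the microscope and run the plan as written, dividing fast from slow onset at about one minute, according to your latencies.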